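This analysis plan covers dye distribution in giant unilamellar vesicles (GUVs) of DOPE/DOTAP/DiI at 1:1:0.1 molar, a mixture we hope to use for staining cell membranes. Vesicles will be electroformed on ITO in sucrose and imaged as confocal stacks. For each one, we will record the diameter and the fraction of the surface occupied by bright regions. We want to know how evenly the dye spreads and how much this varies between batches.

Each stack comes from a vesicle that has swollen off a dried film and then sunk through glucose, so a poor swelling step leaves nothing to analyze. The closely related mixture with about 5 mol% head-labeled TopFluor-DOPE gives no usable GUVs without cooling, even with plasma cleaning and a stronger, faster field. The DiI version does form GUVs, and although its need for cooling is not established, we will start it cold.

Films will be dried on nitrogen-plasma-cleaned slides and swollen in 150 mM sucrose at 3 ± 1 °C for three hours, with frequency and AC amplitude above the usual DOPC values. If vesicles are scarce, the next run will use a higher amplitude. The harvest will go into osmotically matched glucose over avidin-coated glass and settle for 30 minutes at 20 °C.

Round, fluid, bright domains are expected with DiI, and neither these nor an absence of visible thermal fluctuations will be grounds for exclusion. We will measure bright area fraction in every sedimented unilamellar vesicle and summarize it by batch.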